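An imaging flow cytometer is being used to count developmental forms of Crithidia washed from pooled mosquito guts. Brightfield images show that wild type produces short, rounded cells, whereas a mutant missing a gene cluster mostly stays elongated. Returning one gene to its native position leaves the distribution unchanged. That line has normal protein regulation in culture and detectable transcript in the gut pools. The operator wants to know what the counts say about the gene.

The counts would look the same whether the protein was present but inadequate or simply absent. Neither existing check separates these possibilities, since translation and protein turnover can differ between flask and mosquito. The gut cells therefore need antibody staining.

Their mean signal is the sum, over stages, of each stage's frequency multiplied by its mean brightness. Arrest changes the frequencies, while faulty expression changes the brightness. To separate them, gate stages on brightfield shape and compare intensity, localization and positive fraction within gates.

Run parallel infections with wild type, deletion, single-gene and intact-cluster lines, sampling during normal expression and before divergence if possible. Gut-derived deletion cells set background, and the rescuing cluster line sets the target. Acquire stained cultured add-back cells at identical settings.

Normal protein without rescue supports insufficiency in this background. Dark cells in a normally positive gate implicate the construct. An empty gate leaves missing protein as either cause or effect of arrest. Both latter outcomes leave sufficiency undecided. Evidence for such expression loss is sparse, so test for it without presuming it.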